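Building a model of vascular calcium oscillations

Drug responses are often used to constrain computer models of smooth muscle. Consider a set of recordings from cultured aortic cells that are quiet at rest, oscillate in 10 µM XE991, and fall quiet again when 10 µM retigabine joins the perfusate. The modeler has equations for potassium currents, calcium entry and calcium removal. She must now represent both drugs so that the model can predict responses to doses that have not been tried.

The most consequential choice is the Kv7 conductance left in XE991. Setting it to zero forces the model to give retigabine some other action, and every later prediction inherits that assumption. In fact, 10 µM XE991 leaves around half of the current in channels containing Kv7.5, enough for retigabine to lift it above the drug-free value. Kv7.4 loses most of its current and is scarcely restored. Oscillations can begin well short of full block, so the conductance has to be established separately.

Begin by determining the prevailing subunits with quantitative PCR. Immunostaining provides support, although signals from different antibodies cannot be compared as amounts.

Next, assign a provisional unblocked fraction, u = 1/(1 + concentration/IC50). The IC50 is near 60 µM for Kv7.5 and 1–5 µM for Kv7.1 through Kv7.4. This expression can underpredict Kv7.5 inhibition, so direct measurements take precedence. Multiply u by the factor by which retigabine increases current at the voltage of interest. When the product nears or passes one, no second action is required. A half-blocked current, for example, need only double. Give Kv7.1 no enhancement, as retigabine does not open it.

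Then test these values by voltage clamp. With Iv, Ix and Ir denoting current in vehicle, blocker and the combination, recovery is (Ir − Ix)/(Iv − Ix), and unity represents complete restoration. Include Kv7.4 as a readily blocked standard. Kv7.5 expresses weakly alone and may require Kv7.3 as a partner.

Finally, monitor membrane potential and calcium together in intact cells. Restored potassium current implies repolarization as spikes cease, and a diminishing effect as block increases. A term for calcium channel inhibition deserves consideration if retigabine remains effective after block is shown to be nearly complete.

The literature is divided, and rescue in transfected heteromers at −20 mV neither proves the native mechanism nor rules out additional ones. Readers should verify it in the cells they intend to model.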